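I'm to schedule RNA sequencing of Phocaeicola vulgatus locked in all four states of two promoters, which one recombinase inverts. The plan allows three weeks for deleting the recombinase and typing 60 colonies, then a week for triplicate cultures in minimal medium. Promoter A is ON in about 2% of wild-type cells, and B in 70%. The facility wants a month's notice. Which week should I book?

The date assumes that stopping a switch will hand me every setting of it. But stopping a reversible process only preserves whatever each cell had at that moment, so common states stay common and scarce ones stay scarce.

If my promoters flip independently, A-ON/B-OFF makes up 0.6% of cells. I'd need about 500 independent deletants for a 95% chance of meeting it, and colonies from one integrant may be more alike still. My 60 will probably leave me with a booking and an incomplete set.

I should plan to take one confirmed markerless deletant and give it back the recombinase temporarily, on a replicating plasmid. In Bacteroides this can remove the orientation bias, possibly through higher expression. I can't assume it will in Phocaeicola, so the first milestone is an orientation PCR, beside parent and wild type, which should show both orientations of each promoter well represented. If it doesn't, I'll passage longer or adjust expression.

Next I'll grow several cultures without antibiotic, patch for sensitive clones and type them, about 30 if the rarest combination reaches 10%. Curing time is unknown here, so I'll book only when I hold several isolates of each combination, free of plasmid by PCR and stable on passage.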